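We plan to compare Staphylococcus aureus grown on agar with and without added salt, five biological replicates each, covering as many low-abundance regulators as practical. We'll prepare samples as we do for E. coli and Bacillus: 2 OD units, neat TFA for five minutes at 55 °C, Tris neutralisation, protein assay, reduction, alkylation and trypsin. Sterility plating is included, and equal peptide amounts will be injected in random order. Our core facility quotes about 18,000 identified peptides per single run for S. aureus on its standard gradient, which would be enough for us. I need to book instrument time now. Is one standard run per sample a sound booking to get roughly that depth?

Your core's figure shows that the instrument and gradient can reach that depth on a good S. aureus digest. It carries over to your samples only if your preparation releases a similarly broad set of proteins, and you haven't said that the quote came from TFA extracts. Staphylococci are commonly opened by bead beating or lysostaphin.

Much of the plan raises no concern. Two OD units should contain ample protein for an injection, five replicates are reasonable, and random order protects against drift. Salt carried over from the agar is minor beside the salt formed during neutralisation, and routine desalting removes both.

Extraction is less certain. TFA dissolves proteins and destroys membranes, but a brief treatment should not be assumed to dismantle peptidoglycan, so proteins must escape through whatever wall remains. E. coli has a thin wall. Success with Bacillus is more reassuring, but its thick wall is much less cross-linked than the pentaglycine-bridged mesh of S. aureus. The cells could therefore be killed while retaining many proteins, particularly larger ones. Growth in salt also alters the staphylococcal wall, so uneven extraction could masquerade as regulation.

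Your existing checks would not settle this. Sterility plating measures killing. The protein assay could reveal low yield, but does not show which proteins are missing, and injecting equal amounts of a selective extract cannot restore them. Repeat injections would help little for the same reason. I recall TFA extraction being used on S. aureus, sometimes with microwave heating, but not well enough to vouch for your conditions, so the shortfall is an inference from wall structure.

There is a real risk of falling well below 18,000 peptides, with scarce regulators lost first. Book a short pilot now, comparing your protocol with and without mechanical disruption on cells from both media, and hold the ten single runs for a later slot, using whichever preparation reaches the depth you need.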